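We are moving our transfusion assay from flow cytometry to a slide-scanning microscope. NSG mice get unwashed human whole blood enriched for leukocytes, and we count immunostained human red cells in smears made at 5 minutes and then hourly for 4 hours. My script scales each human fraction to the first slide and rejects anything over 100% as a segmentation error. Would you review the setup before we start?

Your reference slide is made when part of this unwashed, leukocyte-rich product is already sequestered. Those cells seem to reenter the blood over 2–4 hours, so expect later slides to exceed 100% without dipping first, whichever instrument counts them. Your filter would delete valid measurements.

Remove the ceiling. Include about 20 µl of washed fluorescent mouse red cells in each dose, smear the mixture too, and divide every slide's human-to-tracer ratio by the mixture's to obtain recovery. Evidence for the rebound is limited, so verify that your tracer stays level during any rise.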